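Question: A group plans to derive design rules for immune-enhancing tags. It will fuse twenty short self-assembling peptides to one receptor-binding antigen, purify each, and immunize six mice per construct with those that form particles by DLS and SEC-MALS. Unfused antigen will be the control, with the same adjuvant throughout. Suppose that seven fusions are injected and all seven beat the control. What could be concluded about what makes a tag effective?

Model answer: Candidates must pass a fixed filter before their outcome is measured. Where real positives can fail such a filter, they are undercounted, and the survivors give a distorted picture. For example, software that deletes rarely seen sequences as errors also deletes real variants from shallow sequencing data, so bacterial isolates seem more alike than they are.

Here the filter is detectable assembly. Every observed success must be a particle, because nothing else is injected. The group could conclude that seven tags work, but neither that the other thirteen fail nor that particles are necessary. Its design rule would simply restate its selection rule.

Indeed, a fusion that looks monomeric by both methods can be substantially more immunogenic than unfused antigen, although the frequency and mechanism are unsettled. The thirteen should be listed as untested. The group should immunize with a varied sample of those that are pure, soluble and still bind receptor, matching antigen boundaries, dose and adjuvant. It should also look for slightly slower receptor dissociation and longer lymph node retention, followed for at least 72 hours, and then ask whether either tracks titers better than size does.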